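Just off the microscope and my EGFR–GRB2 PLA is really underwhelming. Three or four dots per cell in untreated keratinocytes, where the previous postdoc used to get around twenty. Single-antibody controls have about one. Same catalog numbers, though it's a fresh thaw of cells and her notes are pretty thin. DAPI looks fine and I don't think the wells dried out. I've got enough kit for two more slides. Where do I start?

My best bet is that your cells have little active EGFR. GRB2 recruitment depends on receptor phosphorylation, so three or four dots over a background of one is plausible at rest. Her "untreated" cells may have been in EGF-supplemented medium or freshly fed. Confluence and calcium-induced differentiation can also lower signaling.

Before spending a slide, withdraw supplements overnight from cells at 50 to 70% confluence, give half 50 to 100 ng/mL EGF for five minutes at 37°C, and blot for EGFR pY1068. Also try each primary by ordinary immunofluorescence, since a changed lot or tired aliquot is my next suspect.

If those pass, run one slide with starved, EGF-stimulated and freshly fed cells, plus single-antibody controls on stimulated cells. Fix immediately in fresh 4% formaldehyde for 10 to 15 minutes. A strong rise with EGF means the assay works, and twenty dots in fed cells would probably explain her numbers.

If the blot responds but PLA stays flat, suspect the ligase, polymerase or incubation conditions. Check the kit's expiry and storage, use room temperature wash buffers, and drain wells thoroughly before adding enzymes. Save the last slide for that repeat, including a proven antibody pair. If the blot is flat too, try fresh EGF and another vial of cells, allowing two passages after thawing.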